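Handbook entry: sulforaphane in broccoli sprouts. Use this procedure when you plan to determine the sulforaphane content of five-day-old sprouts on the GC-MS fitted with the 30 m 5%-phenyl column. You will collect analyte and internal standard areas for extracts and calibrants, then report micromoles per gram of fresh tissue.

1. Program 60 °C for 1 minute, then 10 °C/min to 150 °C, and hold for 14 minutes. Hotter ovens turn sulforaphane into 3-butenyl isothiocyanate within the column, giving a smaller peak behind a broad hump, even with the inlet and transfer line cooled. How much a 30 m column loses remains uncertain, so holding is our default.
2. Inject at 225 °C, split 20:1. Without splitting, expect about a fifth to decompose in the inlet.
3. Lengthen the hold if sulforaphane is still eluting, and bake out only afterward.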